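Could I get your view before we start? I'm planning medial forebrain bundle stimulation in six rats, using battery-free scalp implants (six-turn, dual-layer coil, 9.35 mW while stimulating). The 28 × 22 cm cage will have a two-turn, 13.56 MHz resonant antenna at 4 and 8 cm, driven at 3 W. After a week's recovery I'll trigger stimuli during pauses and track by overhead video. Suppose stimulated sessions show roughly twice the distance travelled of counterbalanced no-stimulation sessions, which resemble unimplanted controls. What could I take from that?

Besides powering the implant, the antenna exposes the rat to a radiofrequency field, which could in principle warm it or provide a cue. At 13.56 MHz, however, the cage is tiny relative to the roughly 22 m wavelength, and the field is mainly magnetic and couples weakly to tissue. Only a small fraction of the 3 W should be absorbed, against a resting metabolism of roughly 1 to 2 W. That is an implausible cause of doubled locomotion. Keeping the antenna powered in both session types would also remove it as a difference.

The coil and electronics also release heat beneath the scalp. Even if all 9.35 mW became heat, a stimulus lasting a second would deliver about 9 mJ, enough to warm a gram of tissue by only roughly 0.002 °C. Local hot spots would be warmer, but intermittent trains are unlikely to become noticeable, let alone painful enough to drive running.

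The encapsulation, electrode track, anaesthetic and wound could irritate the animal or alter its activity. These are shared by stimulated and unstimulated sessions, however, and a week allows the acute effects to subside. Counterbalancing covers continued recovery and habituation, while the resemblance to unimplanted controls argues against a depressed baseline inflating the ratio.

The result would therefore support the straightforward reading: the implant delivers effective stimulation in freely moving rats, and stimulation aimed at the medial forebrain bundle roughly doubles distance travelled under this pause-triggered protocol, with no gross locomotor effect from carrying the device. That fits the pathway's known activating role. Distance alone would not establish reward or identify the fibres responsible. A reward claim would need self-stimulation or place preference, and histology would confirm electrode placement.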